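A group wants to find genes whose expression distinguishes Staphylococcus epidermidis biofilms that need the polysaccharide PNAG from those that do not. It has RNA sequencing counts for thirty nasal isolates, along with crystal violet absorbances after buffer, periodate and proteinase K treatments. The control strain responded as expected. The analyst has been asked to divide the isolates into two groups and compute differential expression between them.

Staining falls when a treatment breaks something holding cells down. Periodate opens sugar rings but can leave chains connected, which probably explains why some PNAG-dependent films persist while controls detach. Protease sensitivity establishes only that protein matters. Mixed and protein-only films can therefore give identical readings, contaminating the expression groups.

Separating them requires cutting PNAG. Apply dispersin B (20 µg/ml, 30 minutes, 30°C), compute 100 × (1 − treated/buffer) from blank-corrected absorbances, and assign PNAG dependence where removal clearly exceeds replicate noise.

Since only some laboratories see periodate resistance, check both reagents side by side.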